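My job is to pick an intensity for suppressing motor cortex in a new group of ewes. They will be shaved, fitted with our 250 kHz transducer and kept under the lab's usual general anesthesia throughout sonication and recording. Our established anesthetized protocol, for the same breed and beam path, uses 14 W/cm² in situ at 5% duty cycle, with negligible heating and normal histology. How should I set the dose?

Borrowing a setting on the strength of undamaged tissue makes me pause, because that says little about how a responsive subject will take it. Awake sheep mostly shake their heads or move suddenly at this level, for reasons unknown, and need individual reductions to about a third.

That difficulty depends on the animal being awake for the exposure, however. Mine will be anesthetized throughout, which is the very condition in which this dose is uneventful.

I'll therefore adopt the established setting for every ewe. With skull intensity transmission of about 0.26, I need roughly 54 W/cm² in free water to get 14 in situ. At 5% duty cycle, I'll record the temporal average as 0.7 W/cm², and proceed with normal anesthetic monitoring.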